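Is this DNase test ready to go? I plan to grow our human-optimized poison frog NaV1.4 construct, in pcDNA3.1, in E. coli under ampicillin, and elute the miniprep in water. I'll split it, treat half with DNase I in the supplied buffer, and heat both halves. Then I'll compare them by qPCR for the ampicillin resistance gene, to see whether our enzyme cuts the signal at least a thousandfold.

Best answer. The usual worry is EDTA inhibiting the enzyme, but you're eluting in water.

Your plan does involve copying a difficult insert in bacteria, where cells that shed part of it probably gain a growth advantage. Poison frog NaV1.4 rearranges even after standard optimization, and people who need the whole channel stabilize it by resynthesizing the DNA to differ as much as possible while encoding the same protein.

For such damage to mislead you, though, it must change your target or differ between your samples. Your target is the resistance gene, which selection retains, and both halves come from one tube. The insert may well rearrange, but the ratio will still report what the enzyme did.

Go ahead with the construct as it is. Run equal volumes with your normal no-template control, and look for a delay of at least ten cycles, assuming near-perfect amplification efficiency.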